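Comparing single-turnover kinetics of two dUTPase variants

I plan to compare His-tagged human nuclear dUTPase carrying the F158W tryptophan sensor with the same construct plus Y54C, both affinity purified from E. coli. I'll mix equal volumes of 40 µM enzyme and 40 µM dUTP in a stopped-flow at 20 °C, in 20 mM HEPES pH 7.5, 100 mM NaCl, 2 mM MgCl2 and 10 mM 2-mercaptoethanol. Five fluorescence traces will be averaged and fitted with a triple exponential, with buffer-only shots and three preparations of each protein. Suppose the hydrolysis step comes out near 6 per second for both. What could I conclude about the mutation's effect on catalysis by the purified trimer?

I'll start with what the light reports. Trp158 sits on the C-terminal arm and stacks over the uracil, so its fluorescence falls as dUTP binds and the site closes, then recovers as hydrolysis allows product release. Without hydrolysis I would see a quench that persists. Bleaching and mixing artefacts should appear in the buffer shots, and trace E. coli dUTPase lacks this sensor and could consume little substrate within one turnover. A recovery near 6 per second therefore belongs to my enzyme.

Could binding be setting that rate and hiding a difference? After mixing I have 20 µM of each, assuming I count active sites, which is well above the roughly micromolar Km. Most substrate should bind much faster than the approximately 170 ms hydrolysis phase, although equal concentrations leave a small binding tail. A modest inactive fraction would mainly alter the amplitude, while a large one would force extra turnovers and produce a visible plateau before recovery. Neither is likely to cancel a substantial catalytic defect across three preparations.

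I also wonder whether mercaptoethanol could break disulfides between subunits, especially as the mutation adds a cysteine. To matter, those bonds would have to support assembly or catalysis, but this trimer is held together by extensive noncovalent contacts and exchanged strands. It also normally works in the reducing interior of the cell. The reductant should simply keep Cys54 as a thiol, which is the relevant state to compare.

I would conclude that Y54C has no appreciable effect on the hydrolysis rate of the active, purified trimer, within the spread between preparations, in the F158W background at 20 °C under reducing conditions. That leaves open effects on thermal stability, cellular abundance or protein interactions, which this measurement does not address.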